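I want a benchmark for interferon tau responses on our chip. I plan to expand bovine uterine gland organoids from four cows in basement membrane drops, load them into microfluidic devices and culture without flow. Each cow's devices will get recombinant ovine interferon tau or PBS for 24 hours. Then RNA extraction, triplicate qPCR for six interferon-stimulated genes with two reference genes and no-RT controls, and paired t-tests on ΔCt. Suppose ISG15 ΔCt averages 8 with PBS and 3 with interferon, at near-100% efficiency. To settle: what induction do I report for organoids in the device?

I'll take the arithmetic first. ΔCt falls from 8 with PBS to 3 with interferon, so ΔΔCt is −5. At near-100% efficiency, each cycle represents a doubling, giving two to the fifth power, or 32-fold. Because I am averaging on the Ct scale, that is a geometric mean across cows.

Now I wonder whether loading or confinement could damage the organoids enough to change what that number means. Squeezing through an inlet can deform or fragment them, and injury can raise interferon-stimulated genes. But gland organoids are routinely broken up at passage and reseal readily, and without flow there is no continuing shear. The PBS devices also undergo the same loading. For damage to create this result, it would have to raise ISG15 about thirtyfold in the interferon devices alone, and I see no reason for that. Shared stress might lift the baseline and trim the ratio somewhat, but that would be part of how the organoids perform on this chip, which is what the benchmark is meant to capture.

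I also consider whether a small static volume limits delivery, through adsorption or slow diffusion. That could lower the effective dose and would matter if I were claiming a maximal response or equivalence to drop culture. A five-cycle shift shows that plenty of active interferon reached the cells, and ovine interferon tau is well established to act on bovine cells.

I would report approximately 32-fold induction of ISG15 over PBS after 24 hours in static device culture (ΔΔCt = −5, four cows). I would state the interferon dose, calculate the confidence interval from the four paired ΔCt differences before converting it to fold change, and give the other five genes their own values.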